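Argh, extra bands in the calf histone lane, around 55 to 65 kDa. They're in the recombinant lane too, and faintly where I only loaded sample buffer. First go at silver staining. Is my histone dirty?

Your histone is probably fine. Bands at 55 to 65 kDa that also appear with sample buffer alone are almost certainly keratin from skin and dust. Silver detects around a nanogram of protein, so it reveals contamination you would never notice with Coomassie, and nearly everyone meets it on an early attempt.

The likeliest source is the sample buffer or its reducing agent, since that went into every affected lane. Make a fresh batch with clean water and fresh DTT or mercaptoethanol, and freeze it in small aliquots. Next comes handling, so use newly opened tubes and tips, wear fresh gloves and a lab coat, tie hair back and avoid leaning over open tubes. Wash the plates, comb and tank well, make fresh running buffer, and stain in a clean, covered dish, touching the gel only by a corner.

On the next gel, run old sample buffer alone, new sample buffer alone and both histones in the new buffer, and leave a lane completely empty. Bands only with the old buffer settle it. A line running across the whole gel, including the empty lane, points to the running buffer or gel reagents, and a precast gel with fresh buffer is the easy way out. If the blanks are clean but a histone lane still has the bands, that stock has probably picked up some keratin, so try an untouched aliquot. Should faint lines persist everywhere, try lowering the reducing agent or adding iodoacetamide after heating, which often suppresses them.

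Use a 15% gel, load roughly 50 to 200 ng per histone band, and stop development as soon as those bands are clear, because overdeveloping brings up every trace. The core histones should run at about 11 to 17 kDa, with H1 near 30 kDa if the calf preparation contains it. If you only need a routine purity check, 1 to 2 µg per band with Coomassie is more forgiving.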